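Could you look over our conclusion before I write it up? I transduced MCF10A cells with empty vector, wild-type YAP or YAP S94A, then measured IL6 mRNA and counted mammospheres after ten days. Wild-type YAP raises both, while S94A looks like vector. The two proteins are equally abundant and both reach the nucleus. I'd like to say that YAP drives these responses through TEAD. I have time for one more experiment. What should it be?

An inactive S94A can reflect the loss of more than one partner, because the mutation weakens association with serum response factor (SRF) as well as TEAD. Your expression and localization checks cannot separate these possibilities. In basal-type mammary cells, removing TEAD can even increase the IL6 and spheres that S94A fails to induce. That evidence is limited, so let your own cells decide.

Spend your experiment on depleting TEAD in the presence of wild-type YAP. Knock down all the expressed paralogs together, probably TEAD1, TEAD3 and TEAD4. Give vector cells and YAP cells either control or TEAD shRNA, adding SRF shRNA if you can. Make sure CYR61 and ANKRD1 drop, or the result will tell you nothing.

For each readout, divide the YAP-minus-vector difference under knockdown by that difference under control shRNA, and look for shifted baselines. A value near zero in healthy cells supports your claim, while one or more argues against it. Anything between suggests partial dependence or incomplete knockdown. For now, write only that the region around S94 is required.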